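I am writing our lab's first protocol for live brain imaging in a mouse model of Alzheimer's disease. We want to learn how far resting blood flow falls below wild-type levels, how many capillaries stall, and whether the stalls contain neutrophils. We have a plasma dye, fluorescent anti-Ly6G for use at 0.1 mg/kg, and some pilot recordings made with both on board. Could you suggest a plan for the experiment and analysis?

Build the session so that flow is measured before any anti-Ly6G enters the mouse. It is convenient to give both labels at the start, but even this non-depleting dose can lift flow in amyloid mice. The likely explanation is that Ly6G ligation lowers surface integrins and their binding to endothelial ICAM-1, freeing stalled neutrophils. Wild-types have little stalling to relieve, so the same injection in every animal can shrink the very difference you want.

1. Give the plasma dye and measure resting flow. These values, or those from an antibody-free cohort, define the model's deficit.
2. Score stalls at this stage too. Unlabelled cells show up as unmoving shadows against the bright plasma.
3. Give anti-Ly6G last to see which stalls contain neutrophils. Treat later counts and durations as possibly reduced, even if plenty of labelled cells remain lodged.
4. Check the antibody's effect in your own hands, because the low-dose evidence is narrow and other labs' findings are mixed. Follow the same regions from baseline to the end of a normal session in both genotypes. Include vehicle or isotype groups to capture drift, and test for a genotype-by-treatment interaction.
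5. Revisit the pilot data using a calibration matched for age, dose and timing. With an observed fractional deficit d and antibody-evoked fractional rises a in the model and w in wild-types, estimate the untreated deficit as 1 − (1 − d)(1 + w)/(1 + a). Hypothetically, a 15% observed deficit with a 10% rise confined to the model becomes about 23%. Propagate the errors and compare the estimate with the calibration animals' baseline deficit.
6. If the pilot stays uncalibrated, describe its result as the deficit after anti-Ly6G and a probable underestimate. Do not take a factor from elsewhere or scale one down from high doses, since the response need not be proportional to dose.

Staining applied only after fixation is free of this problem.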